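When you measure kinase activity by the Phos-tag gel shift of a substrate made in E. coli, do not assume that the substrate starts out unphosphorylated. A His-tagged fragment of the plant potassium channel KAT1, which has no kinase domain, gives a slow band as purified, before any kinase is added. Crediting that whole band to the reaction overstates net phosphorylation by whatever fraction was shifted at the start.

In this fragment, the starting shift is due at least partly to phosphate already on the protein. Host protein kinases may attach it, or it may arrive without a kinase, and it could sit on either the fragment or its tag.

To check a preparation, incubate samples with and without alkaline phosphatase and run both on a Phos-tag gel, with an ordinary gel as a loading control. One workable gel contains 50 µM Phos-tag acrylamide and 100 µM MnCl₂. A slow band that gives way to the fast form after phosphatase indicates existing phosphate.

Treat a substrate that shows such a band with alkaline phosphatase, which increases the unphosphorylated form of the KAT1 fragment. Incubate for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Leftover phosphatase would oppose the kinase, and one way to separate it from a His-tagged substrate is to repurify on Ni-NTA beads and then dialyze. The treated fragment can still be phosphorylated by plant extracts. One workable reaction uses 2 µg substrate, 30 µg extract protein and 50 µM ATP for 3 hours at room temperature.

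Treatment may leave some phosphate behind, so include a reaction stopped at time zero and one with no kinase or extract. These show how much slow band is there without any added activity. One way to score a response is to normalize the slow band from stimulated extracts to that from unstimulated extracts, using the same substrate preparation. Starting phosphate shared by all lanes cannot by itself explain a difference between them, although the ratio does not give the absolute amount added.

The starting shift is established for this one fragment, expressed in BL21(DE3) at 16 °C. For other substrates, tags, strains or induction conditions, run the inexpensive gel check before committing a batch to treatment and repurification. Using the protein as purified is right when it runs as a single band that phosphatase does not move. By default, check each preparation, treat those that are already phosphorylated, and keep a time-zero lane in every assay.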